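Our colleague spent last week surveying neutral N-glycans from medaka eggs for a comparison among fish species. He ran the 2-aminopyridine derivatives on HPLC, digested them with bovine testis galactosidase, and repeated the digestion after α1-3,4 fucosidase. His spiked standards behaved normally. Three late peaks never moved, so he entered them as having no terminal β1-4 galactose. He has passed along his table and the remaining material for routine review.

Accepting this table could list galactose-rich glycans as having no terminal galactose at all. In zebrafish eggs, a galactose attached β1-4 to the Lewis x galactose survives the bovine enzyme and prevents fucose removal. His second digest therefore gives no independent confirmation, since one cap defeats both treatments. His standards tested only ordinary antennae. Whether these medaka peaks behave the same way needs checking, as the resistance evidence is qualitative and comes from zebrafish.

He should change the three entries to "resistant, unresolved" and measure their masses. For his label, [M+H]+ = 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 97.076. Any hexose left after allowing three core mannoses and one galactose per antenna deserves MS/MS, which can help separate a cap from additional mannose.

Next, he should apply a β1-4-specific galactosidase shown to cut a known galactose-on-galactose substrate, alongside an inactive-enzyme control. Losing galactose and then becoming sensitive to fucosidase would support terminal capping. Without such an enzyme, he needs authentic standards or methylation analysis and NMR. "Absent" requires evidence that excludes the residue.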